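A protein left inside malaria parasites after drug and detergent have drained their cytosol is easily mistaken for an organelle protein. However, a drug dose that frees the standard marker can leave other cytosolic proteins behind, for unknown reasons, until the dose is raised. Conditions sufficient for one responder can make a difference of degree look like one of kind.

**Worked case**

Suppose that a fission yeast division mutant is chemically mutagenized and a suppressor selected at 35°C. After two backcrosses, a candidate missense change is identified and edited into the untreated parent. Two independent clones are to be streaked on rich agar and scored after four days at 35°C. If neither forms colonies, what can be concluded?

The test is again borrowed from a known success, so anything falling just short will register as nothing. The isolate corresponds to the readily released marker, and the edited clones to the protein left behind. Even after backcrossing, the isolate may owe some growth to other variants. Blank plates would show only that the change is insufficient alone at 35°C.

A real suppressor may need slightly milder conditions to show itself, so here the treatment is eased. Half a degree can suffice in worms, though yeast needs its own check. Lower the temperature in 0.5°C steps until the parent just grows, and compare parent, isolate and clones throughout that range. Revert the change in the isolate as well. Reject it only if reversion has no effect and the clones show no advantage even at the parental threshold.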